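A method that reaches only part of a population misleads us when we treat it as having reached the whole.

In developing mouse cortex, a small injection of tracer labels only some of the neurons that send axons to lower brain regions. The earliest-born group stays blank. Anyone who puts all blank cells in the other class gives that class members it hasn't earned.

In culture, cells expressing one of several co-delivered plasmids often fail to express the rest, for reasons still unknown. Calling them all fully transfected makes output per cell look too low. In each case, assumed completeness distorts the accounting.

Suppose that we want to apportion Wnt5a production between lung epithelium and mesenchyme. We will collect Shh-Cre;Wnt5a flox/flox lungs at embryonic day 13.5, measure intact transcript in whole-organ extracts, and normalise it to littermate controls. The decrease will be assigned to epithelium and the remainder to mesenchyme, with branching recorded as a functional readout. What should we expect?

The remainder is being assigned by elimination, so it inherits anything the intervention misses. Undeleted epithelial cells resemble the blank neurons, and the Cre-positive genotype resembles the single plasmid marker. If deletion is partial, the epithelial share will come out too small. Branching may well look normal too, seeming to confirm that this source is trivial.

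Yet the later-acting Sox9-Cre can expose Wnt5a branching defects that Shh-Cre does not, probably because cells escape Shh-Cre. Findings across labs are mixed, so check before subtracting. Sort epithelium and mesenchyme from mutants and controls, and assay the floxed exon in each. Repeat with Sox9-Cre, checking whether cartilage precursors also lose the gene. Until epithelial loss is nearly complete, attribute normal branching to the genotype tested, and don't call epithelial Wnt5a dispensable.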